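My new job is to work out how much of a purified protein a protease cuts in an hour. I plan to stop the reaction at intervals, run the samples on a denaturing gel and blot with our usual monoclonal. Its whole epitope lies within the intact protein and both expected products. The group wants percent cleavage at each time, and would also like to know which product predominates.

Both answers require a molecule to give the same signal whichever band it is in. Can I assume that? Digests of purified junctophilin-2 say no: some forms blot strongly and others weakly, though all carry the full epitope, perhaps because the antibody binds them unequally. My protein could be better behaved, but a tidy, unsaturated blot won't tell me.

So I need a measurement without the antibody. I'll take one partial digest containing all three forms and run a few dilutions twice, once for Coomassie and once for blotting. Dividing each stained band's intensity by its sequence-calculated mass gives approximate relative moles. Then I can compare fragment-to-intact ratios between stain and blot.

If they match, raw band fractions will do. Otherwise I'll try response factors, each being blot signal divided by relative moles, and divide the time-course bands by them. They would have to work on a separate digest before I believed them.

I'll run the paired gels first, and until then I'll only follow each band against itself over time.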